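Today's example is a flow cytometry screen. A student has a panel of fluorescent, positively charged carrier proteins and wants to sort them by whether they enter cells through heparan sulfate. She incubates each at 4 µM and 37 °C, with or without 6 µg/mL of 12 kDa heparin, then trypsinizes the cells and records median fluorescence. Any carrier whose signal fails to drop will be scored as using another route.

That rule could misclassify a carrier that depends entirely on heparan sulfate. When protein outnumbers the binding sites on long heparin chains, uptake can rise severalfold, probably because cells endocytose large aggregates. Trypsin cannot remove what is already inside.

So let's count. Dividing 6 µg/mL by 12 kDa gives 0.5 µM chains, making the protein-to-chain ratio, R, eight. Each chain carries about 55 negative charges, so for a carrier of charge +14 its capacity, n, is roughly four. A competition control should start at R of n/3 or lower, which here means at least 36 µg/mL.

Does her dose guarantee a rise? No. Low doses can also inhibit, labs get different results, and fluorescent labels may shift the thresholds. She needs a dose series on both sides of n for each carrier.

Wherever fluorescence rises, she should look for particles by dynamic light scattering, try a 20-residue heparin fragment, and repeat at 4 °C against cold protein alone. Particles, no boost from the fragment, and inhibition in the cold together indicate aggregate endocytosis. Heparinase treatment can then test dependence directly.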